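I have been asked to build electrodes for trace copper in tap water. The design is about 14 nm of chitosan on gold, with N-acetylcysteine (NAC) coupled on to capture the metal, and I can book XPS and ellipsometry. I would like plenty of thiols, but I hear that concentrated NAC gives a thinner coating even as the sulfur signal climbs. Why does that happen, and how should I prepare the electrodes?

The cause of the thinning has not been settled. NAC's thiol might push chitosan off the gold. Or NAC might acidify the bath, dissolve some polymer and then bind the uncovered metal. I need a plan that holds either way.

The effect itself is clear. At 8–20 mg/mL, these films end up thinner than in buffer alone. At 12–20 mg/mL, XPS also sees far more gold and several times the sulfur, roughly half of it bound to the metal. Partial loss of chitosan is the likely reading. By chasing sulfur, I would pick a damaged electrode and count gold-bound sulfur as free thiol for copper capture.

First, I will couple 4 mg/mL NAC using 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C. That preserves thickness, though it gives only about 0.4 atomic percent sulfur.

Second, I will prepare a buffer-only film. This comparison matters most, because at 8 mg/mL the coating thins with neither a sulfur jump nor gold-bound sulfur. Another film gets just EDC and sulfo-NHS, whose extra 3 nm or so could conceal some loss.

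Third, I will reject anything that is thinner than the buffer control, has a peak at 162 eV, or shows clearly more gold than the trace in low-NAC films.

Fourth, I will rank what remains by free thiol at 164–165 eV, leaving out the signal near 168 eV, which can be MES residue.

If copper sensitivity demands more thiol, I can test 16 mg/mL while measuring the full mixture's pH and keeping it at 6.5 throughout. That may or may not save the film, so the same checks apply. A pass means redoing the concentration series with pH control, and a failure means staying near 4 mg/mL. My first electrodes will be made at 4 mg/mL.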